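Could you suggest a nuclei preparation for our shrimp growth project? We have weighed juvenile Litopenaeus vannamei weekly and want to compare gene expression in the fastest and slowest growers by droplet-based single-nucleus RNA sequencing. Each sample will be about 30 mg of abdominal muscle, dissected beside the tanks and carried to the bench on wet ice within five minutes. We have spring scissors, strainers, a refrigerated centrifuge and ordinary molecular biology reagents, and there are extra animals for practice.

Start with the standard Tween-salt-Tris preparation. Detergent becomes a problem in frozen shrimp hepatopancreas, where thawing in buffer has already freed the nuclei and Tween can then degrade them. Your muscle reaches the bench fresh. Its nuclei are still enclosed in tough fibres, so the detergent has its usual job of helping to release them.

1. Prepare a salt stock containing 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂.
2. Combine 2 mL of it with 120 µL of 1% Tween-20, 20 µL of 2% BSA and 1.86 mL nuclease-free water. This lysis buffer contains 0.03% Tween.
3. Dilute more stock twofold for the wash, and supplement it with RNase inhibitor at 40 U/mL. Chill both solutions.
4. Put the muscle in 1 mL of lysis buffer on ice and chop for five to ten minutes. Pipette gently to disperse it.
5. Pass the suspension through a 40 µm strainer, followed by a 20 µm strainer if fibre fragments remain.
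6. Rinse the dish and mesh with another 1 mL of lysis buffer, then dilute the filtrate with 3 mL of wash.
7. Pellet the nuclei for five minutes at 500 g and 4°C. Take them up in a small volume of wash, count them and adjust to your instrument's loading concentration.

These are starting conditions, so use a practice animal to settle the chopping time. Stain a drop at five minutes and another at ten, and choose the shortest treatment that gives plenty of free nuclei with unbroken outlines. Nuclei still lodged in fibres justify more disruption, whereas blebbing calls for less. If you see swelling, try the stock concentrations as the final salt concentrations. Once the preparation looks clean, process both growth groups identically.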